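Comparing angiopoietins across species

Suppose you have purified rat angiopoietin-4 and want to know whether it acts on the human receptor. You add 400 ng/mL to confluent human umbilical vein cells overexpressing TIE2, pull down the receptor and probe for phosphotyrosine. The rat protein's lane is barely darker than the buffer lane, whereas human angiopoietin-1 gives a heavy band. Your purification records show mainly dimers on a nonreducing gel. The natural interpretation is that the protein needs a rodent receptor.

That interpretation requires a look at where the receptor signals. In a monolayer, angiopoietins activate TIE2 at the borders between cells, and a weak agonist may switch on only scattered puncta. Lysis mixes these with everything else. When a fraction f of the baseline signal rises k-fold, the band changes by 1 + f(k − 1). Tripling a tenth of the signal thus gives just 1.2-fold. More doses and time points may leave you equally uncertain.

The remedy is to measure the ratio of phosphorylated to total TIE2 at the borders themselves. Prepare confluent coverslips and expose them for an hour to the rat protein, titrating from a few hundred ng/mL. Run vehicle and angiopoietin-1 alongside, plus angiopoietin-2, which gathers TIE2 at contacts while barely activating it. After fixation, label nuclei, total TIE2 and phospho-Tyr992 TIE2, and photograph everything at the same settings without saturation.

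Using coded images with the phospho channel off, trace contacts between randomly picked cells until you have several hundred per treatment. For each, calculate:

R = (phospho-TIE2 − its background) / (total TIE2 − its background)

The denominator keeps recruitment from passing as activation. Summarize R for each of at least three independent experiments and compare those summaries with vehicle, whose scatter sets your detection limit.

If R rises consistently, the rat protein activates human TIE2. A faint companion blot then identifies it as a weak agonist localized to junctions. Only negative imaging with successful controls justifies calling it inactive under these conditions. Test the stain by knockdown or with soluble TIE2, and look for TIE2-dependent widening of spheroid lumens in fibrin.

The dimers are a plausible but unproven reason for weakness. Experience is limited to a few ligands in overexpressing umbilical vein cells, with no agreed threshold, so report your cell system, preparation and concentration.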